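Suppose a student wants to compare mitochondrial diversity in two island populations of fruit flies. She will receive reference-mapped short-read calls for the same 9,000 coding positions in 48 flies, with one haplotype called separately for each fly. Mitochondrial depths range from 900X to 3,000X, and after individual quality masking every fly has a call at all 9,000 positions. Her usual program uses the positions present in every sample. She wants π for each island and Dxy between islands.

A rule for choosing sites biases per-site diversity when the sites it removes are more or less variable than those it keeps.

**1. When does using only positions present in every sample give a misleading answer?**

It does so in haploid fly genomes called individually from short reads, where positions with missing calls are disproportionately variable. Demanding a call from every member of a large panel throws away most variation and makes the reference each genome's closest relative. It also weakens the relation between distance and depth, so the damage can pass for a repair. The way to detect this is to plot within-population and reference distances against depth, with and without the rule, and look for lower per-site diversity or movement toward the reference.

**2. Can the program's rule have that effect on this student's data?**

It cannot. Every fly has a call at every position, so the rule removes nothing. The positions shared by any two flies are the same 9,000 shared by all 48, and calculations with and without the rule would be identical. Whatever causes variable sites to go uncalled elsewhere, none is being dropped from this region.

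Shallow sequencing is a separate concern, because it can shrink distances even in nearly complete genomes. Her lowest depth is 900X, however, so she has no shallow samples to set aside.

**3. How should she calculate the results?**

She should first count the differences between each pair of haplotypes. She then divides each count by 9,000, which keeps invariant positions in the denominator. Averaging over all pairs from the same island gives that island's π. Averaging over all pairs with one fly from each island gives Dxy. These are the calculations her usual program performs, so she should run it unchanged on all 48 flies and report the values for this mitochondrial region.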